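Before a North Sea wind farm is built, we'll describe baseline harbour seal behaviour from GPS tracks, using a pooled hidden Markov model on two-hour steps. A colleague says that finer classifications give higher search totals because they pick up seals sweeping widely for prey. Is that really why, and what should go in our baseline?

That explanation is possible but unproven. Slow travel, resting or waiting near haulouts can look similar. What is known is that two-state models put some slow, winding movement in transit, and a second search state increases labelled search unevenly, barely at all for some seals and beyond 40% for others.

Compare individual budgets from two states against pooled focused search, broad search and transit, calling both searches putative foraging. If baseline conclusions match, retain two. If not, map the reassigned stretches. Report all three states if they're slow and winding, or else both budgets.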